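How far can I trust a cell-type label? In the worm C. elegans, the rab-3 promoter is used to restrict gene silencing to neurons. Yet it can switch on in the intestine as adults age, so a lifespan change attributed to neurons might come from the gut.

The mouse line Aldh1l1-CreERT2 is known for deleting genes in astrocytes, but it also reaches Schwann cells in the tongue, lowering the targeted protein in nerves assumed to be spared. Both tools earned their names before anyone looked at the relevant age or organ.

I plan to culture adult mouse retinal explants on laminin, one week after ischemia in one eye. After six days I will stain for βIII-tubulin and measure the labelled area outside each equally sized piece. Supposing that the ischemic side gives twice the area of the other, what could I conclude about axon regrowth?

I too would be carrying a label into new circumstances, where unlisted cells may share it and have their contribution booked to the expected ones. Injury is my equivalent of ageing, and migrating glia are my gut or Schwann cells. I could overstate regrowth, or report some that isn't there.

In rats, ischemia sends more Müller cells and astrocytes out of explants, and some contain βIII-tubulin. In mice I can only suspect this, so doubled area would mean axons, glia or both. Unlike those genetic tools, my label can be sorted out within the same specimen. I'll co-stain for the glial marker GFAP, look for double-positive cells, and count, blind, only GFAP-negative axons crossing a line 200 µm out. If regrowth really increases, those counts should be higher on the ischemic side.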